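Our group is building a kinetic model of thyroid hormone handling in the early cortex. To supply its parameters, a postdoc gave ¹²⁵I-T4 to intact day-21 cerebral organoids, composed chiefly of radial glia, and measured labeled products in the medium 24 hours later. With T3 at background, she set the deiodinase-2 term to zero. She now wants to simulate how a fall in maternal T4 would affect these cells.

That zero would make the simulated cells unable to activate T4, and the measurement cannot justify it. Active enzyme can leave no detectable T3 outside such immature organoids. Trapping within precursors is suspected but unconfirmed.

Remeasure the parameter in day-21 sonicates. Supply radiolabeled T4 and dithiothreitol, plus unlabeled T3 (try 10 nM) to keep deiodinase-3 from consuming the product. Incubate at 37°C within the linear range, extract each tube's full contents, and determine labeled T3 above blanks chromatographically. Enter the rate as capacity at that T4 concentration, because living cells may produce less.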